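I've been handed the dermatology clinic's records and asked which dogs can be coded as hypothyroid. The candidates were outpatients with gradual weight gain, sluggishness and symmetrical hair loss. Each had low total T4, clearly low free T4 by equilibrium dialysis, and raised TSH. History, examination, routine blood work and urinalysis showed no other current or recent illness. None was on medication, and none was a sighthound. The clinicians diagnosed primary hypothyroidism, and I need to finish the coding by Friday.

My first question is whether anything besides thyroid failure could have lowered both hormones. In a dog that is ill with something else, it could. Illness often lowers total T4, and among euthyroid dogs affected that way, dialysis free T4 may be low in very few or in more than half. If these were samples from acutely ill inpatients, I would want repeat results after recovery, two to four weeks after discharge, before accepting the diagnosis.

But these dogs had no other illness when they were sampled. There is no recovery to wait for, and figures for sick euthyroid dogs don't describe them. Drugs and sighthound breeding don't explain the values either. Typical signs with low total T4, low free T4 and raised TSH support the usual reading, so I'll code them in the ordinary way.

1. I'll take one pretreatment panel per dog, so that repeat visits aren't counted as new cases.

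2. I'll record the laboratory, kit and reference intervals in use on that date, and verify the transcribed values against the original report.

3. I'll confirm that each free T4 shortfall exceeds the lower reference limit multiplied by the assay's coefficient of variation near that limit. That margin is usually around 1 pmol/L, so clearly low values should pass easily.

4. I'll enter primary hypothyroidism, with the signs and TSH result as support, and add the response to treatment wherever it was recorded.

5. I'll report the number of cases together with these criteria. I won't present it as evidence of the test's sensitivity, because low free T4 helped select the cases.

Experience with free T4 is mixed between laboratories, so I'll add a note asking anyone reusing these criteria to check their own assay's performance, especially before applying them to sick dogs. The clinicians' diagnoses stand.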